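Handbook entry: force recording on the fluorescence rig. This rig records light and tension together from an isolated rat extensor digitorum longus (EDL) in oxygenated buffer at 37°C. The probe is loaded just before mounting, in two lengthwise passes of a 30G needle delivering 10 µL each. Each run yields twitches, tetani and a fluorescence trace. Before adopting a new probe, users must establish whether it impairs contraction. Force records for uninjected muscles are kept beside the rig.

Muscles loaded this way lose roughly 30% of their maximal specific force to the needle passes alone, far more than the needle's width suggests. Comparison with uninjected records would therefore condemn a harmless probe.

1. Multiply our usual uninjected force by 0.7 to predict vehicle force. This factor rests on limited evidence, so replace it with your measured ratio.
2. Run untreated, needle-only, vehicle and probe groups with equal handling times. Successive differences isolate the effects of puncture, fluid and probe.
3. Fix the number, length and direction of passes, so that every injected muscle receives comparable injury.
4. Test at 100–200 Hz, because twitches can look normal in damaged muscle.
5. Confirm that untreated force is normal and that vehicle matches needle-only. Twenty microliters of saline should add no detectable loss, so a gap points to the solution or its volume.
6. Express later changes relative to the post-loading baseline, but also report N/cm², because ratios hide the initial weakness.

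If force is inadequate, try fewer or shorter passes before loading less fluid.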